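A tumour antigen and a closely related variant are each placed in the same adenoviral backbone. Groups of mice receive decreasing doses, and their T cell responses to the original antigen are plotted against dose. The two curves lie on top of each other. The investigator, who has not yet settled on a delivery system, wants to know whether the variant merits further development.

Suppose the response depends on N × g(a), where N counts transduced cells, a is antigen per cell, and g plateaus. Dilution mainly lowers N. If both designs put a on the plateau, their curves coincide at every dose, even when one is better. This model is hypothetical, but it suggests a test: weaken the delivery format. Compare both as low-dose mRNA, with wild type responding measurably but below its adenoviral level. Add human dendritic cells if the mutation should act there. Discard the variant only when confidence intervals for these variant-to-wild-type ratios exclude a useful improvement.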